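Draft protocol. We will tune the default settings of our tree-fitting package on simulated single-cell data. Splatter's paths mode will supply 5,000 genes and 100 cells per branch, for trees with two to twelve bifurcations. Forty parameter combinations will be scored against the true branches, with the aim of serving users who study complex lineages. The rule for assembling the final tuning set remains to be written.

Comments. This optimises agreement with labels that the generated data are only assumed to follow. Wherever the two part company, tuning rewards tolerance of the generator's defects. Splatter lets new branches wander back beside earlier ones, so settings that correctly follow nearby cells may lose, and your defaults could suit tangled simulations better than real lineages.

Such short-circuits become commoner as bifurcations are added, and hurt some methods far more than others. Suspect the same of parameter settings.

1. In normalized expression space and each embedding, measure the fraction of nearest-neighbour edges between branches sharing no branchpoint. This check is unvalidated, so also inspect plots coloured by true branch.
2. Tune on levels where those edges are rare, reporting the rest separately.
3. Repeat with similarly checked PROSSTT trees, and adopt settings that succeed on both.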